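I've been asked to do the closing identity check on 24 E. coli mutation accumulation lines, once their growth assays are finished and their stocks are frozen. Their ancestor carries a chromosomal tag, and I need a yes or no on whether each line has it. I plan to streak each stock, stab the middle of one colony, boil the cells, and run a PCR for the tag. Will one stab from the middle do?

The cells on this tip get boiled, so they never found another colony. That decides whether I need to care where I stab.

Position matters when the pick carries the line forward. With E. coli passaged on agar for months, taking the middle each time gives lines that grow more slowly and survive heat and ethanol better than lines taken from the rim, even through single-cell bottlenecks. For that job I would choose a random colony at a set age and propagate from a suspension of all of it.

Here, nothing I sample feeds back into the stocks or the growth data. Whether the middle of a colony favors hardy cells or changes the mutations they acquire, there are no later transfers over which a difference could build. The tag also predates the colony. If the founding cell had it, its descendants in the middle and at the rim will give me the same band.

I'll stab the middle of one colony per line, boil the cells, and run the 24 reactions.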